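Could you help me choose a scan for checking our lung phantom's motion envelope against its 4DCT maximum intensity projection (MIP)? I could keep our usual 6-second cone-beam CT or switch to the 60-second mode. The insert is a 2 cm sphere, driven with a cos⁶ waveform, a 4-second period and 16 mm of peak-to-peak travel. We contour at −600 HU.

A short scan of something that lingers at one end of its path does invite caution, because fleeting positions enter few projections and can fade from the contour. For a 2 cm sphere with your waveform, the envelope collapses abruptly: from 15 mm amplitude, it measures about 1.2 times the static volume, or at most 40% of the MIP.

That takes a large excursion, however, and amplitude is measured from the centre. Your 16 mm of travel is an amplitude of 8 mm, within the range up to 10 mm where the fast scan matches the MIP.

Keep the 6-second scan. Apply your threshold, remove artifacts in a fixed lung window, and expect a volume approaching the swept value of 9.2 cc.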